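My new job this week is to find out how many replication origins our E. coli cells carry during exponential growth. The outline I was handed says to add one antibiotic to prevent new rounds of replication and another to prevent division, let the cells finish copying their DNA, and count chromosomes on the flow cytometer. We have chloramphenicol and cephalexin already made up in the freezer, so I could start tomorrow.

I need initiation itself to stop promptly. Chloramphenicol shuts down translation within seconds, yet origins keep firing for longer than in rifampicin. Because those late rounds get completed, I could see beautiful peaks and still overcount by roughly a quarter. I would only have a ceiling.

So I will prepare rifampicin, add it at 300 µg/ml alongside 36 µg/ml cephalexin, incubate for about four hours, and average the chromosomes per cell. Not every lab sees this gap. To check ours, I will give part of the same culture chloramphenicol plus cephalexin instead.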